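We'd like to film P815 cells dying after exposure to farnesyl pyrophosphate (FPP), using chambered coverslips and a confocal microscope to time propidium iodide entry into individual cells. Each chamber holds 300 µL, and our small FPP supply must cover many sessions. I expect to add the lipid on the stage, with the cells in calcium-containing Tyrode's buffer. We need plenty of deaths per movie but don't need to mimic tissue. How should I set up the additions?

Try loading the FPP in plain saline and making calcium your on-stage addition. P815 cells need extracellular calcium for this death, so that addition starts the reaction. Dosing straight into Tyrode's can consume around three to six times more lipid, leaving you fewer movies.

Rinse the cells twice in calcium-free PBS and let them settle in 240 µL of calcium-free saline with dye, keeping KCl at 5 mM or below. Add 60 µL of FPP in saline at five times the final concentration. Test 6–60 µg/mL final, expecting deaths from roughly 10 µg/mL. Ten minutes later, gently mix in 6 µL of 100 mM CaCl₂ to reach about 2 mM, and film for an hour. Include chambers with only FPP or only calcium, and check for precipitate in transmitted light.

Any economy could reflect cells being more sensitive in saline rather than the order of additions or less precipitation. Before booking a long series, compare both saline orders with Tyrode's, matching calcium and timing from when both reagents are present. Keep calcium last if it wins, put it first if both salines win equally, and otherwise film in Tyrode's.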